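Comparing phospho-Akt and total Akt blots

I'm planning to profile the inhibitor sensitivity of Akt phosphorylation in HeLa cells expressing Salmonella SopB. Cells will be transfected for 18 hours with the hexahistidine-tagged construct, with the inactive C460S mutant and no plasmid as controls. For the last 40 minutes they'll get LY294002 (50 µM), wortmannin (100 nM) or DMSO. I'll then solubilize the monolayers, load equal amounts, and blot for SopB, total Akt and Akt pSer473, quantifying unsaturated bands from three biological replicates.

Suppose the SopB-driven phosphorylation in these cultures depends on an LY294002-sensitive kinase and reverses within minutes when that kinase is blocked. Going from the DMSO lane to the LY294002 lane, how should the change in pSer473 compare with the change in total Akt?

The straightforward expectation is that pSer473 falls sharply while total Akt stays about the same. The phospho-specific antibody reports a modification that is continually added and removed, whereas the total Akt antibody detects the protein in either state. You have specified that phosphorylation reverses within minutes of blocking the kinase, so 40 minutes is ample for the signal to decay. Akt protein turns over on a scale of many hours, and dephosphorylation does not remove it from the lysate.

One might wonder whether 18 hours of tagged SopB expression gives a different inhibitor profile from a brief pulse of SopB injected by Salmonella. It could, and that would matter if you extended the result to infection. For it to alter this comparison, though, phosphorylation in the transfected cells would have to be resistant to LY294002 or slow to reverse, and your premise excludes both. The DMSO and LY294002 cultures also share the same construct and expression period, differing only in the last 40 minutes. That is too short to expect much change in the accumulated SopB, as your SopB blot should confirm.

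The straightforward expectation therefore holds. From the DMSO lane to the LY294002 lane, the pSer473 band should lose most or all of its SopB-driven increase, approaching the level in the C460S and no-plasmid controls. It may drop below their DMSO values, because LY294002 also suppresses basal Akt phosphorylation. Total Akt should remain near 100% of its DMSO value, within ordinary loading and transfer variation. Across your three replicates, the ratio of pSer473 to total Akt should thus fall by about the same proportion as pSer473 itself, showing that a smaller share of an unchanged Akt pool is phosphorylated.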